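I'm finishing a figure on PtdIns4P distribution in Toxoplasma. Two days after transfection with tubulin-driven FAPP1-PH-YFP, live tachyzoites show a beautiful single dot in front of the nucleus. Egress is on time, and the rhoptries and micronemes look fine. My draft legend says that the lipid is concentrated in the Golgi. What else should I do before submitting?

Compare GRA3 staining in your transfectants with probe-free parasites. Strongly expressed FAPP1 can create a Golgi-like dot by trapping dense granule cargo in clustered, undersized vesicles, while everything you checked stays normal. Judge the GRA3 channel alone, especially as fixation disperses FAPP1. If cargo bunches up in transfectants but stays scattered in controls, call the dot probe-induced. Then remake the figure using dim cells imaged live, or a weaker binder such as GOLPH3, at expression levels that leave granules looking like the controls.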